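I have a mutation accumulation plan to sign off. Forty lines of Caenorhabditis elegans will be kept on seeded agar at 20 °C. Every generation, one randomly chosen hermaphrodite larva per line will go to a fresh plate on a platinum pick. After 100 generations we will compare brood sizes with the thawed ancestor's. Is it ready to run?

Each transfer takes a speck of living material and abandons the rest. If the place it comes from favors certain inherited traits, repeating that act amounts to breeding for them. With E. coli, always touching colony centers gives slower, more stress-tolerant lines than touching edges, probably because the starved interior rewards survival. That is why a bacterial colony, even a randomly chosen one, should be resuspended whole before transfer.

But that requires a second choice hidden inside the random one: which part of a many-generation colony to take. Here the randomly chosen unit is a single animal, and all of it moves, every generation. There is no region to favor and nothing to mix.

I'll approve the plan as written, with one random larva per line per generation and brood counts alongside the ancestor at the end.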